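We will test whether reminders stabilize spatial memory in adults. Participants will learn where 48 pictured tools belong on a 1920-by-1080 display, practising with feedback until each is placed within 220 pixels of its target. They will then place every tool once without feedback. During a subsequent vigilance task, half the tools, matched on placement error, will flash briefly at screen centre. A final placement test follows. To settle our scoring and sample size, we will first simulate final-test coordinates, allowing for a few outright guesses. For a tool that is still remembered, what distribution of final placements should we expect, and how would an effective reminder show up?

The obvious simulation scatters remembered placements as a two-dimensional Gaussian around the true target, giving Rayleigh-distributed error distances, with a few broad guesses mixed in. Screen edges would distort that only for peripheral targets, and occasional swaps between tools can be absorbed into the guesses. What I doubt is the centre of that Gaussian.

Your criterion accepts placements up to 220 pixels away, about a fifth of the screen height, so someone can finish training with a stable but displaced memory. They then retrieve that location and place the tool there without correction, which probably reinforces it. The final placement should therefore tend to lie closer to their own previous placement than to the target, with errors correlated in both size and direction. Pooled errors might still look centred on the target, concealing this dependence.

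Now consider what the reminder supplies. A tool flashed at screen centre carries no information about its correct position, so it can only reactivate what the participant remembers, including the error. Successful stabilization could preserve a misplaced response and barely improve target accuracy. Matching on initial error balances the conditions but does not fix that insensitivity. The flash might also attract placements towards the centre, though a brief exposure seems unlikely to outweigh trained locations.

I am fairly confident of the anchoring, and less sure how large a reminder effect will be. Simulate each tool with a persistent offset shared by both tests, plus response noise and intervening drift, so that final placements cluster near the earlier response with some regression towards the target. Model an effective reminder as reduced drift, perhaps with fewer guesses. Base your primary score and sample size on the distance between the two placements, compared within participants for reminded and unreminded tools, and keep target error secondary.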